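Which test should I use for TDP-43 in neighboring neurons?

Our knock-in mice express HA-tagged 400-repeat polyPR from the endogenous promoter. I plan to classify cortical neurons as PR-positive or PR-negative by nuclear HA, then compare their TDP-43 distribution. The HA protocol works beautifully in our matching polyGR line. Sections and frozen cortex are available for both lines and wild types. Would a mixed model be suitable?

Your grouping depends on seeing long, endogenously expressed polyPR, which can escape both anti-HA and anti-PR despite excellent GR staining. Your "negative" neurons could therefore contain it.

Establish expression first through RT-qPCR of the shared exon-junction-to-tag sequence and a PR sandwich immunoassay on cortex denatured in RIPA with 2% SDS, controlled against wild type and GR. Evidence is limited, so pilot both stains. If lysate is positive but neither stain exceeds wild type, leave localization unassigned and compare TDP-43 between genotypes, with mouse as a random effect.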